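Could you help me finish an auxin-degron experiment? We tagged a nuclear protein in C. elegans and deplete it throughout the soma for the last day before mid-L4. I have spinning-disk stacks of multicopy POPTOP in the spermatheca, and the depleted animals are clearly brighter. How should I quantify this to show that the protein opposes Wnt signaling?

Divide background-subtracted intensity by that of auxin-treated controls lacking the degron tag, and report the result only as a reporter change. Your stacks cannot distinguish stronger signaling from failed POP-1 export. In this tissue POPTOP can climb as nuclear POP-1 accumulates, so even removing the activator LIT-1 doubles or triples it.

1. Test that behavior on your microscope, since findings differ between labs. Shift temperature-sensitive lit-1 animals and matched controls for the final day, and include sys-1 RNAi as a dim reference.
2. Repeat the depletion with GFP::POP-1 and, separately, LIT-1::GFP, imaging the spermatheca itself. More nuclear POP-1 with less LIT-1 points toward impaired export.
3. Start a partial depletion early enough to cover the seam divisions. Compare counts with the normal 16 per side.
4. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, and values nearing 1 mean lost asymmetry.

Let localization and fate decide, remembering that the seam is an indirect proxy. If POP-1 accumulates and seam cells are lost, your protein may support signaling. If the evidence conflicts, assign no role.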